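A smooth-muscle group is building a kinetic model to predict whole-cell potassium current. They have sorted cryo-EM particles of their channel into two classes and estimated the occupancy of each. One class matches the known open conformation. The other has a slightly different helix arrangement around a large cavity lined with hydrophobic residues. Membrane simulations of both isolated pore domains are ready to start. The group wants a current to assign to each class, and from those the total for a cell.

Release every protein position restraint before measuring either current. The reason follows from how the prediction is built.

For n channels with class occupancies p₁ and p₂, total current is n(p₁I₁ + p₂I₂). Each single-channel current arises from ion crossings, and crossings depend on a hydrated path. In a hydrophobic cavity, hydration depends steeply on wall spacing and on which side chains face inward. Both depend on the backbone. Fixing it can therefore keep a closed pore wet and make I₂ resemble I₁. The total then approaches nI₁ regardless of occupancy, and gating vanishes from the model.

The same chain of causes sets the procedure for both classes.

1. Drying is informative only from a wet start, so minimize and equilibrate for about 50 ns with backbone restraints of 1000 kJ/mol/nm².
2. The walls need time to respond, so run unrestrained without voltage for at least 200 ns, until cavity waters, opposing Cα distances, side-chain orientations and hinge hydrogen bonds stabilize.
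3. Damage also blocks ions, so require any compaction to be modest, reproducible and absent from the open class, with the tetramer whole.
4. Intruding lipids also displace water. Report any entry, exclude them with dummy atoms that weakly repel only tail carbons, and check hydration and current against unmodified replicas that lipids never entered.
5. Crossings are random, so collect five to ten unrestrained 1 µs replicas in 1 M KCl at V = 300 mV. For box height Lz, apply E = V/Lz. Then N net crossings in time t give I = Ne/t.
6. Treat the second class as non-conducting if both current and hydration lie well below the first, even with residual water. Hydration should be similar at 150 mV and 0.15 M salt.

In that case, use total current ≈ np₁I₁, taking I₁ from recordings under cellular conditions. The assignment remains provisional, because the approach has been tested on few channels and does not prove which conformation closes in cells. A helix-restrained repeat, reported separately, shows how strongly the prediction depends on relaxation.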